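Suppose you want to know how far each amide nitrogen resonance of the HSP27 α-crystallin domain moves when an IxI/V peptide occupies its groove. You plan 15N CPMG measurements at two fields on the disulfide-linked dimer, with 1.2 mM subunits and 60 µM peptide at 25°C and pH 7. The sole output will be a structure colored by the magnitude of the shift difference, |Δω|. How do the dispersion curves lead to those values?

Most people would begin with a two-state fit in which free and bound protein share one R2. To see whether that will do, follow how the signal arises.

A nucleus switches between the free state, with population pA, and the bound state, with population pB, at an exchange rate kex. Its frequency changes by Δω at each switch. Because the switches occur at random, the spins lose coherence. Closely spaced refocusing pulses suppress this loss, so the measured relaxation rate falls as the pulsing frequency rises.

In fast exchange, the size of that fall is Rex ≈ pA·pB·Δω²/kex, and population and shift cannot be separated. In slow exchange, it approaches pB·kex. Between these limits, the curve shapes and their field dependence determine |Δω|.

The shared R2 causes trouble when pB is converted into an affinity. For this domain with IxI/V peptides, the resulting Kd is about ten times the titration value, probably because motion between bound conformations raises the bound R2. Someone needing populations would have to bring in a titration. Your figure uses only |Δω|, however, and those values agree with titration shifts and hardly move when the bound R2 is released. The ordinary procedure therefore serves.

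1. At each field, record a reference spectrum and a series of pulsing frequencies with a constant relaxation delay T. Include duplicates to estimate errors.
2. Convert intensities using R2,eff = −ln(I/I0)/T, where I0 is the reference intensity.
3. Fit residues with clear dispersion to the Bloch–McConnell equations, sharing kex and pB. Give each residue its own |Δω| and one R2 per field.
4. Inspect the residuals and uncertainties.
5. Divide |Δω| in rad/s by 2π times the 15N frequency in MHz to obtain ppm.

Keep the equal-R2 fit and color the structure with those values.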